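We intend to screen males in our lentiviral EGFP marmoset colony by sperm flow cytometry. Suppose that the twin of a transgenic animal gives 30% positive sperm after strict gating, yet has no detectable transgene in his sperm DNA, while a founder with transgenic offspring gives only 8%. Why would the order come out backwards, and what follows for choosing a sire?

Such reversals do occur in these marmosets, and the way the score is made allows them.

Write each sperm's brightness as m + e, where m is the centre of that ejaculate's peak and e is the cell's deviation. With a gate at g, the score is the fraction for which e > g − m. Raising m raises the score without adding a single transgenic sperm. Peaks shift like this in carriers and non-carriers, so scores cannot rank transmission.

What raises m in a non-carrier remains unproven. Immune cells from his twin might deposit EGFP on the sperm, or his autofluorescence might simply be higher.

Either way, the deciding measurement must be independent of brightness. That leads to sperm PCR, with host-gene, wild-type and diluted-carrier controls.

Confirmation must in turn use the male's own cells. Twins share blood stem cells prenatally, and both blood and untreated skin contain the twin's DNA. So culture skin fibroblasts, freeze, thaw, reculture for at least 5 days, and amplify the transgene alongside beta-actin.

Set the 30% male aside as a probable non-carrier, and choose a sire positive in both preparations.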